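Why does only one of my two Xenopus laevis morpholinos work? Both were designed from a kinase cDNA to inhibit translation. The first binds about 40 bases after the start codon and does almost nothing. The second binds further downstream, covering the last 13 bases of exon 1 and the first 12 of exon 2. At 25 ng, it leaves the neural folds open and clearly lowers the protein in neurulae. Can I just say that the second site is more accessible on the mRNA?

Your second morpholino may be blocking splicing. Translation blocking generally works poorly that far past the start codon, and both halves of this target lie directly beside splice sites in the pre-mRNA. They look too short to matter, but a match of about 12 bases in that position can cause the intron to be retained. The evidence is too thin to say how common this is or which half acts, so find out directly.

1. Confirm the 13 and 12 split in genomic sequence for both the L and S homeologues, if both exist. Note the length of intron 1, using genomic PCR if needed.

2. Extract RNA from neurulae injected with 25 ng and from control-injected siblings, then run RT-PCR between exons 1 and 2. This is the key test. If the usual product were 200 bases and the intron 600, retention would give 800. Partial inhibition gives both bands. For an intron of several kilobases, include a primer within it.

3. Exclude genomic DNA by showing that the large band remains after DNase and is lost when reverse transcriptase is omitted. Exclude background pre-mRNA by showing enrichment over the siblings. Then sequence it and look for an in-frame stop.

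4. Compare the amount of spliced product with a reference transcript. Nonsense-mediated decay can make substantial retention look slight. Any maternal message that was already spliced will escape this effect.

5. Check splicing of the homeologue and other close paralogues, and reproduce the open folds with a non-overlapping oligo. Your inactive one provides no confirmation.

Map that new oligo as well. Any morpholino lying entirely in an internal exon can cause that exon to be skipped, even one covering a start codon, so amplify from the exons on either side and look for a smaller band.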